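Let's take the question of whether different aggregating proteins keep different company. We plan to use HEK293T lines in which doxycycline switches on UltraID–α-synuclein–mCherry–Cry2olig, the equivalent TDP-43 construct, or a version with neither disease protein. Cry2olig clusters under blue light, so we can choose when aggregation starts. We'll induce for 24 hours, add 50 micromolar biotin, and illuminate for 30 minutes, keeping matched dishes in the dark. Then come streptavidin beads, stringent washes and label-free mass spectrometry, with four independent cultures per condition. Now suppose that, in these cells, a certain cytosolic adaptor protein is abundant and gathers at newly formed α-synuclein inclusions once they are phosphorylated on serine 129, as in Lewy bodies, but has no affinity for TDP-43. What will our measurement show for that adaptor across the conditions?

Let's start with what we measure: protein recovered on streptavidin, mostly because it came within roughly ten nanometres of UltraID. An abundant cytosolic adaptor will pick up some label from chance encounters, including during induction with serum biotin. So even with no recruitment we would probably detect it everywhere, with light-to-dark ratios near one. That background could compress an enrichment, but concentrating the adaptor among many ligases with added biotin should outweigh it.

Could UltraID spoil the inclusions? It would have to largely prevent clustering or phosphorylation. It is small, Cry2olig drives assembly strongly, and serine 129 lies in α-synuclein's flexible tail, away from the ligase's attachment point, so that seems unlikely.

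Timing matters more, since thirty minutes won't produce mature Lewy bodies. But our adaptor needs only new, phosphorylated inclusions. HEK293T kinases already phosphorylate some overexpressed α-synuclein, so clusters should start with some phosphoserine 129 and can gain more. Staining a parallel dish at thirty minutes would show how much.

We should therefore see the adaptor enriched in illuminated α-synuclein samples over their dark partners and over both other illuminated lines. TDP-43 and the control should stay near background, with little light response. The size of the enrichment will depend on how much phosphorylation is present during labelling.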